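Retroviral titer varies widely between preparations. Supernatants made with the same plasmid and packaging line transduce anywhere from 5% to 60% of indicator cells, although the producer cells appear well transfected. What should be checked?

Check the producer cells and harvest conditions first, since good transfection shows that the vector is expressed but says little about particle output. Overgrown cells and acidic medium are the usual culprits. Use low-passage cells, transfect at about 70% confluence, change the medium the next morning, and collect a fixed volume at 48 hours.

Next, look at handling. Retrovirus has a half-life of hours at 37°C, and a freeze-thaw can halve the titer. Use 0.45 µm PES or cellulose acetate filters, keep supernatant on ice, and freeze single-use aliquots at -80°C.

The assay itself may also vary, because gammaretroviruses need dividing cells. Infect indicators at 20 to 30% confluence with 4 to 8 µg/mL polybrene, and calculate titers from dilutions giving about 2 to 20% positive cells.

Finally, packaging lines can lose gag-pol or envelope expression while remaining transfectable, especially if titers fall with passage. Thaw an early vial or reselect, and test for mycoplasma.

To separate these quickly, titrate a good and a poor preparation on the same plate. If they now agree, suspect the assay. If they still differ, repeat production with and without added gag-pol and envelope plasmids, as rescue points to the packaging line. Should variation persist, make one large pooled batch, and keep aliquots as a reference for every titration.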